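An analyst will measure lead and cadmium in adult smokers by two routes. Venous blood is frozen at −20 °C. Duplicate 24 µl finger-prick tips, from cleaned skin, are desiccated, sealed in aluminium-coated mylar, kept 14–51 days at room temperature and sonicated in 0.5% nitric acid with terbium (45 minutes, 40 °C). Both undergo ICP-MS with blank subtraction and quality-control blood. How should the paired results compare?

The tips wait between two and seven weeks, which raises the question of whether older ones will yield less metal. Lead and cadmium cannot degrade or evaporate at room temperature, so ageing would have to trap them in the dried blood. Dry, sealed storage limits such changes, and 45 minutes of warm sonication in nitric acid displaces both metals from proteins, whether or not those proteins have denatured. The delay should therefore make little difference.

The paired results should agree closely, with no meaningful trend with storage time. Expect somewhat more scatter from the tips, especially for cadmium, since roughly 1 µg/L provides only 24 pg per tip. Averaging the duplicates will reduce it.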